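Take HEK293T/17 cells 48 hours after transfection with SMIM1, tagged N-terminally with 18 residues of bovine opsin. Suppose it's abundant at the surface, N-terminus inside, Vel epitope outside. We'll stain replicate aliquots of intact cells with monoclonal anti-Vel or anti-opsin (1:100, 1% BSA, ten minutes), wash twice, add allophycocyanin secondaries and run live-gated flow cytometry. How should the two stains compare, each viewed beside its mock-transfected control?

Antibodies cannot cross an intact plasma membrane, and our live gate excludes leaky cells, so we detect only outward-facing epitopes. Vel is accessible, while the opsin tag is hidden in the cytosol. Might we mistake nonspecific binding or endogenous Vel for our construct? The mock cells share both, so neither should produce a large transfection-dependent increase, and abundant SMIM1 should stand well above that background.

We therefore expect anti-Vel to give a clear rise in allophycocyanin fluorescence over its mock control, with any untransfected cells remaining at baseline, while the anti-opsin histogram should essentially overlap that of its own mock.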